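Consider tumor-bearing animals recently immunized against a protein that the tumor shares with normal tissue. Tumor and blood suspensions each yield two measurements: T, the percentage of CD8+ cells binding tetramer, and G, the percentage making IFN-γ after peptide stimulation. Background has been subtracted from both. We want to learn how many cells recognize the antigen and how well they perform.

Let N be the true antigen-specific percentage. A proportion a has enough receptor density and affinity to retain tetramer, giving T = aN. A proportion b crosses the IFN-γ threshold after hours of plentiful peptide, giving G = bN.

The tempting functional fraction is therefore G/T = b/a, which equals b only when tetramer finds every cell. In these tumors, a can fall below b, because poor binders can still be triggered and even feeble producers score positive. G/T then exceeds one despite real impairment.

Three steps follow.

1. Calculate T/G = a/b from split samples and read it as relative detection. A tumor value under one, with blood near one, points to local tetramer failure.
2. Report T and G separately, since two equations cannot determine three unknowns.
3. Measure function without T. Titrate peptide tenfold, dividing each response by the sample's top-dose plateau, and compare IFN-γ brightness, TNF-α and CD107a among producers against spleen.

The algebra does not guarantee that a is smaller. Support is limited, and prolonged exhaustion or high-affinity receptors may reverse the order, so determine T/G in each animal.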